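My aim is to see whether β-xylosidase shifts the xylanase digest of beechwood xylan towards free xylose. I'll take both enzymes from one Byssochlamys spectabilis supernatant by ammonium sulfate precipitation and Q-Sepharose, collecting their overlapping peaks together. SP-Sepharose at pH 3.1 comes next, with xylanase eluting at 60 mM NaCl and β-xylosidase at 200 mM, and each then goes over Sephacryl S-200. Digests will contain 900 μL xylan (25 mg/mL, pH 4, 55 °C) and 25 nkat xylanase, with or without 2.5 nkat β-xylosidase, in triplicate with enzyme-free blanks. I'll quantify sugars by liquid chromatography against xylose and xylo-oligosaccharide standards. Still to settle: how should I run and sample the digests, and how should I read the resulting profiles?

Following the enzymes first, I wonder whether β-xylosidase could carry over into the xylanase and shrink the contrast. Elution at 60 versus 200 mM salt, followed by gel filtration, should separate them well, and a p-nitrophenyl xyloside assay will confirm it. Dosing by activity measured after purification covers any losses at pH 3.1.

Next I follow the sugar. Each digest holds 22.5 mg xylan, roughly 150 µmol of xylose units. The β-xylosidase nominally releases 9 µmol per hour, so even with slower action on real oligomers and product inhibition, a shift should appear within hours. Some xylose will remain in glucuronic-acid-substituted fragments that your standards don't cover. That caps the yield in both arms without hiding the difference.

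Finally, hydrolysis could continue in sampled aliquots and blur the time course, but prompt heating prevents that.

I would run capped, mixed tubes at equal final volumes, replacing β-xylosidase with its buffer, and withdraw about 50 µL at 0, 0.5, 1, 2, 4, 8 and 24 hours. Heat each aliquot at 95–100 °C for 10 minutes, centrifuge, dilute and filter, treating blanks identically. Report blank-corrected xylose and each oligomer in xylose equivalents, including free xylose as a share of the quantified sugars. Expect xylanase alone to accumulate mainly xylobiose and xylotriose with some xylose. More xylose alongside less xylobiose and xylotriose in the combined digest demonstrates the shift, while persistent unassigned peaks are probably substituted oligomers.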